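A blank spot on a lipid-binding test seems to say that a protein ignores that fat. Yet the routine step of coating the test membrane with a blocking protein can erase real binding, possibly because the bulky blocker settles over the small lipid heads first.

A fading stain for DNA breaks similarly suggests repair. But when mouse eggs recover without their microtubule scaffolding, it fades while damage remains, probably because disorganised chromosomes keep the labelling enzyme out. Each test needs physical contact, and can miss whatever it cannot touch.

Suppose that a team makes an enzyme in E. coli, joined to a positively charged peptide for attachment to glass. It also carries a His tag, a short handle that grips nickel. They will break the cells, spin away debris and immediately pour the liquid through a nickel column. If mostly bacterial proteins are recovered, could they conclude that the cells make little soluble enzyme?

The column also depends on contact. The tag is its lipid head or DNA break, and the nickel is its probe. Positively charged fusions can dissolve well yet bind poorly, perhaps because clumping or bacterial proteins hide the tag. The team might abandon a productive design while pouring its product away.

They should first look for enzyme in the liquid that passes through. The remedy comes from experience with such proteins: add the mild detergent sarkosyl to 0.2% before spinning, mix for 15–18 hours at room temperature, and include 0.2% in the buffer that releases protein from the column. This can greatly improve capture and purity without unfolding the product. They should run an untreated portion alongside, then dialyse away the detergent and check the enzyme's activity.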